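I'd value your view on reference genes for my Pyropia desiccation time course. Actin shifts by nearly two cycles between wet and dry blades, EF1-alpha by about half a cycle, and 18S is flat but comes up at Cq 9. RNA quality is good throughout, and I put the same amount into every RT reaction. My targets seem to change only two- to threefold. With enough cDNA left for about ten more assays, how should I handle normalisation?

I would normalise to the geometric mean of EF1-alpha and one or two newly validated genes. Drop actin, since its nearly fourfold shift exceeds your target responses. Even EF1-alpha's half cycle is about 1.4-fold, which matters at this effect size.

1. Spend three assays on candidates from different pathways, such as a ubiquitin-conjugating enzyme, alpha-tubulin and eIF4A. Favour genes that are flat in published Pyropia dehydration RNA-seq data.
2. Test primers on pooled cDNA first, looking for a single melt peak and 90 to 110% efficiency, then run them across all time points.
3. Compare them with EF1-alpha using NormFinder with time points as groups. Because your RNA input was equal, raw Cq is also informative, so aim for group means within about half a cycle.
4. Use the best two or three for efficiency-corrected normalisation, leaving roughly six assays for targets and repeats.

At Cq 9, 18S is difficult to baseline, and its flatness mostly confirms equal loading. If your RT used random primers, rerun it at a 1:1,000 dilution as a cross-check, which costs almost no cDNA.

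If no candidate holds steady, report expression per unit of input RNA alongside the EF1-alpha result, and trust changes that survive both. If your targets come up before about Cq 28, diluting the cDNA fourfold will buy more assays for just two cycles.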